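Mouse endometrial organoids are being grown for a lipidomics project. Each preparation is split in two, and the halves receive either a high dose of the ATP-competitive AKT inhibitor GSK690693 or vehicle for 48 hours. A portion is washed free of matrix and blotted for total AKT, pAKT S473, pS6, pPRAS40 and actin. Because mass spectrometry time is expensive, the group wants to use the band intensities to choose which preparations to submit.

A selection rule follows from what contributes to each band.

1. Start with the signal. An unsaturated band is proportional to the material loaded multiplied by the target's abundance in that material.

2. Remove loading. This requires a reference that the drug leaves alone. Sustained treatment with ATP-competitive inhibitors can reduce AKT protein, so use actin, checked against a total protein stain.

3. Compare the halves. For each target, calculate R = (band/actin in treated organoids) / (band/actin in vehicle organoids).

4. Separate amount from phosphorylation. The pAKT signal reflects the amount of AKT multiplied by the fraction phosphorylated, so R(pAKT) = R(AKT) × the fold change in that fraction. If AKT halves while the fraction doubles, pAKT/actin stays flat and pAKT/total AKT doubles. Report both bands separately, because the ratio hides the loss.

5. Identify what indicates inhibition. R(AKT) cannot, since effective treatment may lower it or leave it alone. Requiring it to stay near 1 might even select poorly treated organoids. Nor can pAKT decide alone, since drug-bound AKT can be phosphorylated yet inactive. That leaves downstream phosphorylation, with the direct substrate PRAS40 confirming the indirect readout S6.

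6. Calibrate locally. There is little basis for predicting AKT loss in these organoids, so run about three independent pilots at the intended dose and duration. Record the direction of pAKT, which usually rises with this drug class but reportedly falls with GSK690693 in some cells. Check viability too, and investigate any general fading of bands.

7. Set limits from the treated values and vehicle variation. Confirm that treated pilots pass and that one vehicle compared with another fails, then freeze the limits before lipidomics begins.

The resulting rule is to submit evenly loaded preparations whose R(pS6) and R(pPRAS40) are below the limits, with or without AKT loss. Passing does not exclude off-target effects on lipids.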